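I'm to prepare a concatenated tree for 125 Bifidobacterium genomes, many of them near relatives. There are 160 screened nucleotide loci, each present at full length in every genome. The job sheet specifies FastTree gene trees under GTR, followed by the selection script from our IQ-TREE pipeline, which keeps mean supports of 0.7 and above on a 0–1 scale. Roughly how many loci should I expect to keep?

Missing data would normally make me fear heavy losses, but these alignments are complete. What stops me guessing from past experience is that the script's number belongs to one program and its input will come from another. Putting two statistics on the same interval doesn't make them agree. If one sits higher throughout, a fixed line cuts off a different share.

I couldn't deduce the direction, but it is known for this sort of data: FastTree's SH-like averages are well above IQ-TREE's SH-aLRT averages, probably because a fixed model fits worse. Where IQ-TREE might leave me around 80 loci, FastTree could leave 140 or more. I'd be tempted to admire the dataset when the filter had barely operated.

So I expect nearly everything to pass as written, and I shouldn't use that cutoff on FastTree output. I'll ask to replace the tree step with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, allowing about five times the runtime. I'll average over every internal branch, zeros too, and divide by 100 before applying 0.7. Then I'll plot the scores and record the fraction retained beside the program, model and cutoff.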